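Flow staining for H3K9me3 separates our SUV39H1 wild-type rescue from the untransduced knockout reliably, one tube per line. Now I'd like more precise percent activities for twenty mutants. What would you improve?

The biggest gain will come from staining reference cells in the same tube as each mutant, which cancels most variation in cell number and antibody exposure.

1. Label knockout and wild-type rescue cells with different fixable tracking dyes and mix them with each mutant before fixation. Swap dyes once to check for bias.

2. Use a catalytically dead construct, such as H324L, as zero, and include empty vector. Untransduced cells miss the effects of selection and of inactive protein on residual SUV39H2 or SETDB1 activity.

3. Transduce at an MOI near 0.3, stain for a tag on SUV39H1, and compare within the same low-to-moderate expression gate, since overexpression flatters weak mutants. Report abundance separately.

4. Add DAPI and gate on G1 singlets, because histone signal rises with DNA content.

5. Titrate the antibody, keep cell numbers constant, and collect about 5,000 gated cells per population. Harvest at a fixed time after wild-type rescue has plateaued.

6. Run three independent transductions, with all twenty mutants on each plate.

Divide each median by its in-tube knockout median, then calculate 100 × (mutant minus dead)/(wild type minus dead), with confidence intervals across transductions. Call this percent H3K9me3 restoration, since the mark can saturate. An earlier harvest may separate mutants that cluster near 100%.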